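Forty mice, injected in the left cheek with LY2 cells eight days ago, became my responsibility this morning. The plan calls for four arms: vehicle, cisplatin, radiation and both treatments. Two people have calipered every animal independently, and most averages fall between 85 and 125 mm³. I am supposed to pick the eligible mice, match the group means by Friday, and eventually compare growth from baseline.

I cannot tell from these averages which mice have tumors. Calipers pinch cheek muscle along with any mass, and a nearly empty cheek can land in this range. Both measurers share that error, so matched means could hide unequal arms, and inflated baselines would flatten growth ratios.

I will book cone-beam CT, without contrast, at 0.2 mm voxels. The analysis must straighten each head using bone and teeth, warp it onto its reflection, subtract the uninjected side, then filter and total the excess, allowing for warped voxel sizes. The evidence is limited and CT's absolute accuracy is unverified, so I will check overlays, repeat some scans after repositioning, and measure tumor-free cheeks blind.

Mice clearly above that background and the rescan error get ranked by imaged volume and randomized in fours. Friday may slip, because 100 mm³ on CT can arrive considerably later, so I must reconsider our starting size. Fold-change will come from scans only.

If the scanner is unavailable, I will randomize everyone on Friday, abandon fold-change, and compare later absolute volumes with treatment and earlier readings hidden.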